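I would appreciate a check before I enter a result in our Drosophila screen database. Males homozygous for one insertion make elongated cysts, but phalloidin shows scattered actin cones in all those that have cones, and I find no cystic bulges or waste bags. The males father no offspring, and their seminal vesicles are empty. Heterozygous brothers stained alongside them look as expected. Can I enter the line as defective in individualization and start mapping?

A hasty entry would go wrong only by saying that the gene acts directly in individualization, since an earlier fault could produce the same picture. The description you propose is sound.

Fertility and phalloidin mislead when they look reassuring. Successful cysts can then cover for failed ones, and tidy cones may be moving without enclosing spermatids, so a claim of normality needs electron microscopy. Your males have empty seminal vesicles and visibly disrupted cones. There is no apparent success to conceal anything, and you do not need sections to make this entry.

Go ahead in the ordinary way. Record the line as male sterile with defective individualization, and attach the mutant and sibling images with your counts of cones, bulges and waste bags. Test the insertion over a deficiency for the region, then try a rescue construct to confirm the responsible gene. If you later pursue the mechanism, look at mitochondrial differentiation and axonemal tubulin polyglycylation to see whether the trouble starts earlier.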